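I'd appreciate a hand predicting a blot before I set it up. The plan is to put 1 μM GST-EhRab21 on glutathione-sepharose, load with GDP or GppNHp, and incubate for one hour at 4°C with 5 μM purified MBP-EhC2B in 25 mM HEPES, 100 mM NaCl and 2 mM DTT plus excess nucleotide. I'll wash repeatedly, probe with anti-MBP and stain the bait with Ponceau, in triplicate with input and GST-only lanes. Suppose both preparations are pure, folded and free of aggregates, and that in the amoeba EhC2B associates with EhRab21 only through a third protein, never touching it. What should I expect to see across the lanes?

With the bridging protein absent, any prey on the beads must come from carry-over or incidental sticking. Assuming a 100 μL reaction, you have 100 pmol of bait, roughly 5 μg, and 500 pmol of prey, roughly 30 μg. A blot can detect about a nanogram, so washing matters. If each wash leaves 5% of the liquid, four washes reduce free prey to about 0.2 ng. Adsorption to the beads could leave a trace more, but that would also appear with GST alone.

Could MBP itself bind the Rab and imitate an interaction? A dissociation constant of 1 mM would occupy about 0.5% of the bait during incubation, but such weak complexes usually dissociate within a second, against minutes of washing. Surviving would take a much tighter interaction, which there is no reason to expect from folded, unaggregated MBP. An MBP-only control would matter if a Rab-specific band appeared.

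Your buffer also lists no magnesium, which Rabs need to hold nucleotide tightly. Adding about 5 mM MgCl2 after exchange and throughout the washes will make the two nucleotide states trustworthy, although its omission cannot supply the missing bridge.

Expect a strong MBP-EhC2B band in the input, and blank or equally faint lanes for GST alone, GDP-Rab21 and GppNHp-Rab21, with no nucleotide preference. Ponceau should show comparable bait at roughly 50 kDa in both Rab lanes and GST at 26 kDa. That negative result is fully compatible with an indirect association in the amoeba.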